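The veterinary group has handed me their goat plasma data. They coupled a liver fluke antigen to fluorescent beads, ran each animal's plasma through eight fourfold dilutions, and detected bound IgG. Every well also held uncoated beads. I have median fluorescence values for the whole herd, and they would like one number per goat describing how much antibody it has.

My instinct is to fit EC50s, but polyclonal samples on beads can level off orders of magnitude apart. An EC50 only locates a curve's own midpoint, so it would flatter goats with low curves.

I'll overlay the unscaled curves first. If their heights differ widely, I'll subtract the uncoated-bead signal and report the area under each curve over one fixed log-dilution range. Flat stretches stay in, because their height can reflect antibody level. Evidence for this is narrow, so I'll check my ranking against an independent quantitative assay on some of the goats.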